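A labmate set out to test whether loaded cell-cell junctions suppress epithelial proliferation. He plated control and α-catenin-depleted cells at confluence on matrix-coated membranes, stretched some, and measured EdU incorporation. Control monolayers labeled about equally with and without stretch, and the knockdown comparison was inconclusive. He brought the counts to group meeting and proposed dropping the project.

EdU counts from stretched monolayers can reflect two opposing signals: junctional inhibition and stimulation through focal adhesion kinase (FAK), even with scarcely any visible focal adhesions. His flat result could contain both. He should repeat both knockdown groups, stretched and static, with FAK inhibited from two hours beforehand through labeling, alongside vehicle and inhibitor-only pairs. Suppression that emerges under inhibition and disappears with α-catenin depletion would implicate junctions. Because other labs' findings vary, he should verify by phospho-FAK staining that stretch activates the kinase in his cells and that his dose blocks it.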